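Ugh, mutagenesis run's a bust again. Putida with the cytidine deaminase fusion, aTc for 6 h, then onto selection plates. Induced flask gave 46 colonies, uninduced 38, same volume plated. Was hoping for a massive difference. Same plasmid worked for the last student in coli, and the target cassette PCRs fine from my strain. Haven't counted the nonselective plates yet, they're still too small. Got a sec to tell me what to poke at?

My first bet is that both flasks were mutating, since a Tet cassette that's tight in coli can be almost fully on in putida without aTc. That varies between constructs and labs, and an inactive mutator would look the same, so check. Your 46 and 38 are indistinguishable, and the PCR only shows that the target is there.

1. Let the nonselective plates grow, then calculate mutants per viable cell. If induction cut survival tenfold, you actually have about a twelvefold increase, and should try less aTc.
2. Run the deciding control, which is your target strain without the deaminase. Compare it with induced and uninduced cultures, using three or more fresh colonies each, since early mutations cause jackpots.
3. If both mutator cultures sit well above that control, it's running without aTc. Confirm with GFP in the same cassette and backbone, with and without aTc. Always on is fine for continuous evolution, but mutations accumulate from transformation onwards. If timing matters, check that tetR is on the plasmid, then try giving it a putida promoter or switch to rhamnose control.
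4. If all three match, suspect poor expression or repair of the edits. Try fresh aTc at 50 to 500 ng/mL overnight in the dark, and blot for the fusion, including an uninduced sample. If it's present, add the uracil glycosylase inhibitor UGI or delete ung, as the coli strain may have lacked it.

While you wait, restreak about ten colonies per flask on selection and sequence the target. Mostly C to T and G to A changes, especially several per clone, point to an active deaminase. Unchanged targets mean background resistance, so tighten the selection.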